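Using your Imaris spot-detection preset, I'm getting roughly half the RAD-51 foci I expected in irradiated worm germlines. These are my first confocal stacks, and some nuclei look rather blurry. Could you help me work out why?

My best bet is that blur is dimming and merging foci, so the preset misses them. To check, count five sharp and five blurry nuclei by eye, slice by slice, then overlay the Imaris spots.

1. If only the blurry nuclei score low, the problem is the images. Blur that worsens with depth usually comes from scattering or refractive index mismatch, so score the layer of nuclei nearest the coverslip. Use a #1.5 coverslip, a 60x or 63x oil objective, a pinhole of 1 Airy unit, 70 to 100 nm pixels and 0.2 to 0.3 µm z steps. Blur at every depth suggests a dirty lens, a moving sample or poor fixation, so clean the objective and seal the coverslip before restaining.

2. If you see clear foci that Imaris skips, the preset doesn't suit your stacks. Its Quality threshold depends on brightness and rarely transfers between setups. Confirm the voxel size under Image Properties, try a spot diameter of 0.3 to 0.4 µm in XY and about twice that in Z, and turn on background subtraction. Then lower the threshold until the spots match your manual counts.

3. If single spots cover bright clumps, the foci are crowded or saturated. Reduce the laser power or gain until no foci saturate. If they still merge, use a lower radiation dose or measure total RAD-51 intensity per nucleus.

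4. If you and Imaris both count low in sharp nuclei, look at the experiment. Check that your expected number comes from focus counts at the same dose, recovery time and germline zone. An estimate from DNA breaks per Gy can overpredict induced pachytene foci at one hour about threefold. That gap varies between labs, so check it with a small dose series. Unirradiated wild type should show a few foci per nucleus in early to mid pachytene, and their absence points to weak staining.

Before collecting a full set, tune everything on one irradiated and one control gonad, then keep the settings fixed. You can probably rescue your current stacks by hand counting the top layer of nuclei, using the same depth limit for every sample.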